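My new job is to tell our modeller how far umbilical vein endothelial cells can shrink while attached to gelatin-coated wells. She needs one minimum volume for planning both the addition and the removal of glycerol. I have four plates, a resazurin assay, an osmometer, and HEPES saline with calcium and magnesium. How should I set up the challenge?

I can't turn down volume directly. I have to add something, and an indirect handle on a variable may bring effects of its own. With only one handle, I'd have no way of noticing them. If my solute added injury, I'd hand over a limit that wasted time. If it happened to be unusually gentle, the limit could fail in other solutions.

My instinct is sucrose, to avoid ionic injury. Yet sucrose can hurt attached endothelial cells more than NaCl at the same nominal osmolality. Viscous washes might strip cells, or entering salt might lessen shrinkage, but neither is established. Other labs' findings vary, so I need to see what ours do.

I'll make both series in our saline, at 500 to 4000 mOsm/kg in steps of 500, allowing for sucrose's nonideality and checking with the osmometer. I'll read the wells, expose them side by side for 15 minutes, and read again after 24 hours in culture, normalising to washed isotonic controls. She'll get a limit that both curves support. If that is 1500 mOsm/kg, it means 20% of the isotonic osmotically active volume.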